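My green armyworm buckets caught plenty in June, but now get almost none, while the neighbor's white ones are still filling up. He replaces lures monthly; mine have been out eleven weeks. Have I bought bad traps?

Your traps are almost certainly fine, since they caught well in June. The likely problem is the lures. Most last about four to six weeks, less in summer heat, so at eleven weeks yours are probably spent. Your neighbor's catches show that moths are still flying.

Put in fresh lures and replace them monthly, as he does. Check that you're both trapping the same species, because true and fall armyworm need different lures, and he could be catching a flight yours wouldn't attract. Wear gloves, carry the old lures out of the field and keep spares sealed in the freezer. While you're there, replace any kill strips of the same age, clear webs from the funnels and make sure the crop hasn't grown over the openings.

Color can make some difference. All-green buckets tend to catch fewer fall armyworm moths than the white and yellow style, though they also catch fewer bumblebees. That could leave your counts below his, but it wouldn't explain a drop from plenty to almost none.

You should see moths within a few warm nights. If a week passes without any, hang one of your buckets at his place with one of his lures, at least 50 m from his traps. If it catches there, look to your lure supply or location. Treat the last several weeks of counts as unreliable, and scout for larvae now in case you missed a flight.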